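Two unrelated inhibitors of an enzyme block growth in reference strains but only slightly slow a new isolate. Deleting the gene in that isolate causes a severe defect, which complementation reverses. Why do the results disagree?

Most likely the inhibitors aren't fully inhibiting the enzyme in this isolate. Deletion with complementation is good evidence that it needs the gene, whereas drug insensitivity only shows that those doses didn't stop growth. The reference strains confirm that the compounds are active, but say little about inhibition inside the isolate. Treat the weak drug effect as a probable lower bound on dependence, even though both inhibitors agree.

With two unrelated compounds failing, I'd first suspect low intracellular drug levels, because broad-specificity efflux pumps or a less permeable envelope can affect both. Next comes excess enzyme, through higher expression or extra gene copies, or a lower requirement for it, so that residual activity is enough. A target variant is less likely unless both compounds share a binding site or partner protein. Finally, the isolate might need the protein for a structural role that survives inhibition.

Start with a twofold dilution series of each inhibitor, up to 16 or 32 times the reference inhibitory concentration if solubility allows. Include the reference, the deletion and a solvent control, with matched medium and inoculum. If higher doses reproduce the deletion phenotype, inhibition was probably just incomplete. Treating the deletion also helps reveal off-target toxicity, provided it grows enough to score.

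The most informative follow-up is to measure enzyme activity in treated cells, using a product or downstream reporter, and in extracts with drug added directly. Inhibition in extracts but not cells points to access, so try a pump deletion, efflux inhibitor or permeabilising agent. Normal sensitivity with much higher starting activity suggests excess enzyme, which lowering expression should overcome. Resistance in extracts calls for sequencing the gene and swapping alleles with the reference, and checking the levels of any partner proteins the drugs need. If activity is abolished in cells that keep growing, complement with a stable, catalytically dead version, since rescue would show a noncatalytic role.

If there's no convenient assay, the allele swap and dead version are still informative, and you already have the complementation construct to build them from.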